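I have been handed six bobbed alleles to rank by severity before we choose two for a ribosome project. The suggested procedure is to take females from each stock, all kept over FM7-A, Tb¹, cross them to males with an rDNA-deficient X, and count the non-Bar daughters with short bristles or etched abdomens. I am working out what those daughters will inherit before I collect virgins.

Discarding Bar flies will not remove all of this balancer. It is an X;4 translocation, with its rDNA and essential X tip attached to an unmarked fourth. Balancer males die without that piece, so the stocks retain it. Non-Bar daughters can inherit it too, and its rDNA could make a severe allele look mild. I will move each allele over a different balancer, then make a marked fourth homozygous to exclude the hidden piece. The order matters, since FM7-A males cannot survive that second step. Only then will I count and rank.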